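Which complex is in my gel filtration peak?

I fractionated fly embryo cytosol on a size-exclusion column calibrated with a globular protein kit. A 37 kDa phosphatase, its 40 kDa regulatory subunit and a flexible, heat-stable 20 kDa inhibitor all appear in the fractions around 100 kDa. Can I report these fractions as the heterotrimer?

First inject each purified protein alone at several concentrations, then verified, reconstituted pairs and trimer, using the same column and buffer. Compare those profiles with blots of every cytosol fraction. Elution depends on shape, so a disordered inhibitor can make the real trimer emerge much earlier than its mass predicts. The inhibitor could also reach your fractions unbound, alone or as oligomers. Report the trimer only if its standard elutes there and co-immunoprecipitation agrees. Membrane proteins would additionally need matched detergent and lipid. Experience varies among labs, so test this on your column.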